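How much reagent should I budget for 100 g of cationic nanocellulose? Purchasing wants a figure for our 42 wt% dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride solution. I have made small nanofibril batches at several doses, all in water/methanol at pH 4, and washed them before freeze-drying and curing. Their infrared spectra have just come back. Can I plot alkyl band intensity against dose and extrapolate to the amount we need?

Redo the dose series at pH 8 before ordering anything. With your washing order, pH 4 can leave next to no silane at even a very high dose, so you could be extrapolating noise. The reagent probably needs to condense before the rinse, and it does that slowly in your bath.

Give the diluted silane two hours at pH 8, add the fibrils so that water/methanol ends up near 2:1, check the pH, and stir for a day unheated. Then wash, freeze-dry and cure, trying 110 °C for an hour first.

Use about 60 mmol/g as your reference. With masses in grams, the dose in mmol/g is 1000 × solution mass × 0.42 / (496 × dry cellulose mass). For 100 g, that means roughly 7 kg of solution.

Less might suffice, but that is untested. Run smaller doses beside the reference, wash each with ethanol, and budget for the lowest whose zeta potential stays positive enough for your use. Include untreated fibrils, and get electron micrographs before scaling up, because pH 8 also creates some aggregates.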